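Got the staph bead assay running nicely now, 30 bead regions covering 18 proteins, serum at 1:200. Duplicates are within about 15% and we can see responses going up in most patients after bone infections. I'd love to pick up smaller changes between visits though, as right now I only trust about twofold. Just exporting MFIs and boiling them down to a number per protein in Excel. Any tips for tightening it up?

Your best gains are probably running each patient's visits on one plate and calculating changes per bead region before combining anything. With a 15% CV and duplicate wells, about 1.5-fold is a realistic target.

1. Keep all 30 regions separate initially. Calculate log2 ratios between visits, then average those for regions carrying the same antigen. Report different domains or variants separately, since a bright, unchanging one can hide a rise in another, especially if you take the highest MFI. If you see that pattern across a protein's domains and need one number, average all their log2 ratios, including the bright one's.

2. Put an eight-point, threefold dilution series of pooled positive serum on every plate. Fit a five-parameter logistic curve per region, using your instrument software or drc in R, and use the interpolated units for your ratios. MFI isn't proportional to antibody near the plateau.

3. Try a few sera at 1:200, 1:2,000 and 1:20,000. Staph titres are often high, so you may need two routine dilutions.

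4. Export median MFI and bead counts, aiming for at least 50 beads per region. Include a BSA-coupled bead to catch sticky sera, and keep each patient on one coupling lot.

5. Measure your threshold by running about ten sera as independent dilutions on three days. Changes beyond 2.8 times the within-sample SD of the log values exceed assay noise at about 95% confidence.

Start with the first step on your existing exports, as it costs no serum.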